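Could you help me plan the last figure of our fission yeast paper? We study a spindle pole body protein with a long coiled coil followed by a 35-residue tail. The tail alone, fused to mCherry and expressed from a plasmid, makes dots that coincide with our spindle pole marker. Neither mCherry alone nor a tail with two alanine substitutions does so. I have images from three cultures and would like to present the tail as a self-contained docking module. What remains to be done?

A dot in these images reports the behavior of the whole fusion, including any tendency of the tag to stick to itself. In bacteria, mCherry appears to have a weak tendency of this kind, despite its monomeric label. Your tail may dock only in pairs, with mCherry supplying the pairing once provided by the coiled coil. Your controls would look just as clean in that case, since both lack a working tail. The evidence is limited and indirect, and may not carry over to yeast, so test it in your own cells.

The decisive experiment is to put the tail on three versions of superfolder GFP, always at the same end and with the same linker. Use V206K or V206R as the strict monomer, and V206A and N149Y as two separate dimerizing versions. Sequence your starting vector, because ordinary superfolder GFP still has valine 206.

Alongside these, express all three free tags and the full-length protein with the monomeric tag. The latter confirms that normal docking needs no assistance.

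Next, use an immunoblot to confirm intact fusions at comparable levels, since higher concentrations favor weak association. Score about 100 fluorescent cells from each of three cultures per construct, and plot the fraction with spindle pole dots.

Let the outcome set your wording. If the monomer docks, the tail needs no added dimerizer, though it could pair by itself. If only the two dimerizing GFP fusions dock and the free tags are diffuse, write "sufficient when dimerized," then see whether a leucine zipper rescues the monomer. If no GFP fusion of the tail docks, report an unexplained dependence on the tag.

Even a successful rescue will not prove that the native protein is a dimer. Any claim about the tail's activity also needs a separate functional test.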